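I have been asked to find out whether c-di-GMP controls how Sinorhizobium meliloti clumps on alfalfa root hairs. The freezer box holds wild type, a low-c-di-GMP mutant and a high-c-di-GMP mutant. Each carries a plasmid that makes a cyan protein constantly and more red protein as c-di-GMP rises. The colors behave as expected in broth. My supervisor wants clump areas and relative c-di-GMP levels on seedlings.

Could cyan give me the areas? The high mutant will make the most red protein, so any side effect could hit it hardest. Its clumps might loosen enough to reverse my ranking, spoiling the color readings too. Thresholding cannot repair that, and broth tells me little about roots.

So I need each strain with constitutive GFP alone, on separate seedlings, matched to the sensor versions in dose and imaging time. The GFP groups get most of my plants and supply every area and count, zeros included.

I will compare area, number and compactness between versions of every strain, starting with the high mutant, since wild type cannot vouch for it. Where they match, I can outline clumps in cyan and calculate (red − background)/(cyan − background). Where they differ, constitutive mCherry should show which construct is odd. I will then report that strain's level on roots as not reliably measurable, with broth and inoculum readings marked as indirect.

Evidence for such disruption is thin, so my plasmid may pass. This comparison is how I find out.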